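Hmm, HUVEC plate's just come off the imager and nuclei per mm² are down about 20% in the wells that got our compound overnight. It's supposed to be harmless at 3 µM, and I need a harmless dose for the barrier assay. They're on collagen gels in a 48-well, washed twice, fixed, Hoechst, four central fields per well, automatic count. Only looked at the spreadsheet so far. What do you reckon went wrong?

My first bet is a counting problem, so open the images with the detection outlines on. Collagen gels are rarely flat, and nuclei that sit out of focus get missed. A compound that changes gel contraction or cell clustering could make that specific to treated wells. Hand-count a few fields per condition, and if the gap disappears, fix the segmentation or reimage with a short z-stack.

If cells really are missing, scan whole wells at low power. Bare streaks or torn patches suggest washing losses, so next time add fixative straight to the medium. Check too whether treated wells sat on the plate edge or got more DMSO. Small, bright or fragmented nuclei suggest real toxicity, while an intact but sparser monolayer suggests slower division, which could easily give 20% overnight if they were still growing.

Unless the recount explains it, run 0.3, 1, 3 and 10 µM on fully confluent cells with matched DMSO, at 0.1% or less. Add Hoechst and propidium iodide and image live, then again after washing, to separate death from detachment. Take forward the highest dose with control-level counts and death. Loss only from treated wells after washing still matters, because weaker adhesion would affect your barrier assay.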